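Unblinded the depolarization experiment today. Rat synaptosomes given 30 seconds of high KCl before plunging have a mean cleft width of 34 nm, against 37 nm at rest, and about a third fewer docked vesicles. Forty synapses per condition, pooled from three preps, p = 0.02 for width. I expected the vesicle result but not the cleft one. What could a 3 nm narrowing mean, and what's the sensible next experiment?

My best bet is that the narrowing reflects sampling or prep variation, so first check which kinds of terminal you measured. Those retaining only an open patch of postsynaptic membrane can have clefts roughly 8 nm wider than those with a sealed postsynaptic compartment. About 15 more sealed terminals among your 40 KCl synapses could then explain the result without any cleft narrowing. This widening may depend on the protocol, so have someone blinded follow each postsynaptic membrane through the volume and score it as sealed, open or uncertain. Then compare conditions within each class.

Synapses from one prep aren't independent, and pooling them can make p = 0.02 look stronger than it is. Plot the difference within each prep and see whether all three agree. Your widths are plausible for isolated terminals, but check pixel size, use consistent landmarks (membrane centers add 4 to 5 nm) and measure perpendicular to the membranes in 3D.

If the shift holds within classes and preps, the next candidate is the solution. KCl added on top of normal buffer raises osmolarity and ionic strength, which could deform terminals or compact the cleft. Hypertonicity can also release docked vesicles. The more interesting possibility is that exocytosis changes membrane curvature, or that calcium entry indirectly rearranges adhesion complexes. Narrowing concentrated near fusion profiles would favor curvature, whereas a uniform shift would fit adhesion or solution effects. You can look for that in your existing tomograms.

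Next, I'd split each prep four ways: resting buffer, high KCl with about 1.2 mM calcium, and both again without calcium and with 1 mM EGTA. Substitute KCl for equimolar NaCl, and keep the 30 seconds, mixing and blotting identical. Aim for about six preps with 15 to 20 synapses per condition across at least two grids, refining that from your between-prep variation. Randomize freezing order, stay blinded, and analyze paired prep means separately for sealed and open terminals. Record ice thickness too, since thin films can squash synaptosomes.

Narrowing that requires calcium points to calcium entry or release, which you could then separate with tetanus toxin. If it persists in EGTA, suspect depolarization or the ion swap. If it disappears while docked vesicles still fall, your stimulation worked and the original cleft result probably came from the terminal mix, osmolarity or chance.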